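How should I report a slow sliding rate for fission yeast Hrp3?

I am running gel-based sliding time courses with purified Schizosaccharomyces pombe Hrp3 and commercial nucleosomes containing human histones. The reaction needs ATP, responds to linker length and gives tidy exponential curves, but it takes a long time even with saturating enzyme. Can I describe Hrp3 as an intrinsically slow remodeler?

Your histones are human, so the slowness could belong to the pairing. Budding yeast INO80 loses most of its speed on vertebrate histones while still sensing linkers normally. That evidence concerns one enzyme, so test yours directly.

Make a small batch with all four S. pombe histones on identical DNA. Compare single-turnover rates at saturating enzyme, holding temperature and ATP constant, and base your description on the matched substrate. Frog H4 works alongside yeast H2A, H2B and H3 for INO80, but check any such shortcut against your fully matched batch.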